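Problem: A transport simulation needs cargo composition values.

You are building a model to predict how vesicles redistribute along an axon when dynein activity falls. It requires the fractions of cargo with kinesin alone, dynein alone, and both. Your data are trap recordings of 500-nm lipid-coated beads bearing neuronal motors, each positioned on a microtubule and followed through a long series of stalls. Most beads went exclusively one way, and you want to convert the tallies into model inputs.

Likely complication: The tallies describe the motors engaged in one orientation. Only about 8% of such a bead's surface is within reach of the track, and membrane diffusion cannot be trusted to expose the remaining motors. The "both" class may therefore be far too small. Your model would then stop minus-moving cargoes when dynein is lost, although those with hidden kinesin should turn around.

Remedy: Remeasure composition before fitting anything.

1. Hold a bead on a polarity-marked microtubule, give it about 45 seconds to act, and note the direction of several stalls. Enter this as one trial.

2. Move it up, away from the microtubule and coverslip, and cut the trap briefly so it turns at random. Keep it in view. This is the essential step, and longer recording is no substitute.

3. Trap that bead again and record on the same microtubule.

4. Take p as the plus-ward fraction of one-way first trials. Reversal in about 2p(1−p) of retested beads is consistent with nearly all carrying both motors. Separate single-motor populations give no reversals.

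5. Continue until each bead has stalled clearly both ways or pⁿ + (1−p)ⁿ is below 0.05, where n counts active placements. For p = 0.25, allow eleven. The formula presumes independent placements and similar beads, so treat it as approximate.

6. Calculate the model fractions from these assignments, keeping to one bead diameter.

Verification: Inhibit dynein with ciliobrevin. If minus-moving beads also hold kinesin, motion should become plus-directed with little loss of motility. Avoid inhibitors that lock a motor onto the track, and tug arrested beads with the trap, because a stuck bead says nothing about its other motors.

If you cannot remeasure: Run the model across a wide range of "both" fractions, up to nearly all motile cargo. In either case, real vesicles may differ from simple coated beads and need their own check.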